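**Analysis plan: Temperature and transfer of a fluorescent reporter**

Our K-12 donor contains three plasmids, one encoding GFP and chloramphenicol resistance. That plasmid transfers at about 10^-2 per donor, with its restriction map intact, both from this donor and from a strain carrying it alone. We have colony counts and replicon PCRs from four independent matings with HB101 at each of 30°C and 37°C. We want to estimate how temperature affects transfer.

We will compare log10 transconjugants per donor between temperatures using HB101 alone, reporting the mean difference and its 95% confidence interval with matings as replicates.

Dividing colonies among recipients and re-mating the products matters near 10^-7 per donor or below, where selection may capture rearrangements that different hosts recover unequally. Findings on this vary among laboratories, so anyone extending this work to such frequencies should check with parallel recipients. Our reporter plasmid moves readily, unaided and unaltered, so one recipient suffices and the counts can be read as ordinary conjugation.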